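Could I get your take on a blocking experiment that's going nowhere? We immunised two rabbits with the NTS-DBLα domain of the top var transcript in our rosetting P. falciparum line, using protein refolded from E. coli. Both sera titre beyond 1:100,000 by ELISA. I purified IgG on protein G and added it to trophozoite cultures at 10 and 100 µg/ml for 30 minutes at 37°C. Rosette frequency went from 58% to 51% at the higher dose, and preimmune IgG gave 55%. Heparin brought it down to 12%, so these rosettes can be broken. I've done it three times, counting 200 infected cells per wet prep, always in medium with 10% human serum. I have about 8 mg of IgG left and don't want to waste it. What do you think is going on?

My best bet is that your antibodies recognise the refolded protein but barely see native PfEMP1. DBL domains misfold easily, and ELISA against the immunogen won't reveal that.

Stain live, unfixed trophozoites with each IgG at 100 and 400 µg/ml, using a DNA dye, a fluorescent secondary, and preimmune and non-rosetting controls. In 50 µl volumes this costs well under 1 mg. Check by microscopy whether the rosetting cells are the stained ones.

If nothing stains, suspect folding. Check the immunogen for disulphide-linked aggregates on a non-reducing gel, and remake it in HEK293 or insect cells. Try staining in serum-free medium first, since bound IgM can mask epitopes.

If only a minority or the non-rosetting cells stain, the culture has switched or you picked the wrong var. Re-enrich rosettes, then compare var transcripts in rings grown from the rosetting and non-rosetting fractions.

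If the rosetting cells stain well, the assay may be too demanding, as only a small fraction of total IgG is specific. Disrupt rosettes with heparin, wash thoroughly, and let them reform for an hour in 0.5 and 1 mg/ml IgG, with matched preimmune and no-antibody controls. Also check for a second abundant var transcript, even one present at a low level in non-rosetters. Cells may occasionally display two PfEMP1s, so yours could stain without being the adhesin. If there is one, compare both NTS-DBLα domains for erythrocyte binding. Should neither check explain it, test other domains for erythrocyte binding and consider RIFINs, particularly if you use group A cells.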